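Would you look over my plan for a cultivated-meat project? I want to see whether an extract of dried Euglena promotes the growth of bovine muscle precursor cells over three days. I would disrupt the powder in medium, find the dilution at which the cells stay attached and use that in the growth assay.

Add a washed preparation. Pig intestinal IPEC-J2 cells, over eight hours at most, tolerate some ten to a thousand times more Chlorella if it is washed before disruption, whereas Haematococcus barely changes. Your system could go either way, and a Chlorella-like effect would leave you underdosing.

Wash half your suspension twice by slow centrifugation, restore the volume and disrupt both halves. Compare three-day dilution series, including the washes and plain medium. Adopt washing if tolerance improves at equal protein and the extract promotes growth. Then work at half your chosen preparation's limit.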